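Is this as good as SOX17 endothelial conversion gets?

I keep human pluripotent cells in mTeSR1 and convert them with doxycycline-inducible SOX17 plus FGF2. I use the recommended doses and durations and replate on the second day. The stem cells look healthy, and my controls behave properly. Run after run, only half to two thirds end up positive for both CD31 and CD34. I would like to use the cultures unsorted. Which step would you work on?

Best answer: I would work on the weeks before you add doxycycline. Healthy growth in mTeSR1 does not guarantee efficient conversion, and piling on FGF2 is unlikely to compensate. Adapt your cells to E8, an albumin-free medium, for three or so passages before banking or inducing them. Purity in the region of 90% is possible that way, although nobody knows which ingredient matters and the finding has limited replication. To check it yourself, run your old stock beside the E8 cells with the same treatment and harvest day, and compare the double-positive fractions.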